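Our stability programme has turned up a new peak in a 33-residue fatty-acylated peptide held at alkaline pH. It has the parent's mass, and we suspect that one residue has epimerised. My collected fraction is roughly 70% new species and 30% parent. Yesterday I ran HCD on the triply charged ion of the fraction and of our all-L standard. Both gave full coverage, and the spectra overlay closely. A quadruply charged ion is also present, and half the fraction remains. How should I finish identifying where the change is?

A quick report would say that matching spectra rule out a D-residue, or place it near a terminus. Neither follows from your data. A 3+ precursor can produce every expected fragment and still conceal a central site that shows up from 4+. Lower proton mobility does not guarantee better stereochemical discrimination.

1. Use the remaining fraction on 4+. If a known central epimer is available, first verify on it that this charge gives a local change. Experience extends to just one similar peptide on one instrument, and the cause of the charge effect is unexplained.
2. Set normalised collision energy to 20%. Any tuning should maximise the difference from the standard, within about 15–30%. By 40% the difference largely disappears.
3. Take around twenty scans each of the fraction, the standard and a separate run of the standard, without changing conditions.
4. Identify b and y ions to within 10 ppm without merging charge states. Express each as a share of all matched intensity in that scan.
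5. For each y²⁺ ion, calculate ΔI = mean share in the fraction − mean share in the standard, and apply a t-test. Standard against standard should sit near zero. Give little weight to b and y³⁺ ions.
6. Graph ΔI along the chain. The strongest significant gain, at y(n), marks cleavage after residue 33 − n, usually one or two bonds C-terminal to the inversion. A gain at y19, for instance, would make residues 13 and 14 the candidates. Quote a window of about three residues and confirm it with a synthetic epimer.

Your leftover parent should reduce the gain to roughly 70% of its pure value. That is probably workable, whereas detection below about one-quarter epimer is unproven. Should 4+ also look flat, report the site as undetermined, since this approach can miss inversions towards either end.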